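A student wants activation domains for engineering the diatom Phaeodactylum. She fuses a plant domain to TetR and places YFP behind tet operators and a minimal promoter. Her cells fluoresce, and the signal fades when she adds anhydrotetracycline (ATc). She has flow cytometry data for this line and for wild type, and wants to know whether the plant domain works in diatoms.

**Does the fading establish that the domain works?**

No. ATc pulls TetR and the domain off DNA together. TetR alone can drive expression in Plasmodium berghei, and whether it does so in her diatom needs measuring.

**What should she add?**

She needs TetR-only and fusion lines, both single-copy and matched for locus, promoters, reporter and protein level.

**What counts as activity?**

Only a significant excess over TetR-only counts. Using untreated means from independent experiments, she calculates (fusion − wild type) / (TetR-only − wild type), or fusion minus TetR-only if the denominator is near zero.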